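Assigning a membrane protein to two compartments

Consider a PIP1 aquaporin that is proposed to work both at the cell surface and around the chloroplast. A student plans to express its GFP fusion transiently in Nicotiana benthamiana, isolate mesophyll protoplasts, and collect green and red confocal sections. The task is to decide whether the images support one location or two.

The two locations require different evidence. Bright fluorescence distant from chloroplasts can be read directly. Near them, standard GFP settings also collect the organelle's native fluorescence, which can form a convincing ring. Shape and color therefore cannot identify the tag. Which pigment contributes this light remains unsettled, making subtraction of the chlorophyll image an unreliable correction.

Fluorescence lifetime imaging distinguishes emitters by how quickly their light decays after a pulse. The student should measure an unambiguous GFP region, such as labeled plasma membrane, and then test the ring for the same decay component. Its absence means that any envelope GFP is below detection.

Where this instrument is lacking, the comparison is with GFP-free protoplasts that have undergone the same infiltration and isolation. Many cells from two preparations are imaged with settings unchanged. Only rings much brighter than the controls count as evidence.

Finally, markers must distinguish the envelope from adjoining cytosol and membranes. The student reports two locations when both the identity and the position of the signal are supported, and otherwise reports the clear one.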